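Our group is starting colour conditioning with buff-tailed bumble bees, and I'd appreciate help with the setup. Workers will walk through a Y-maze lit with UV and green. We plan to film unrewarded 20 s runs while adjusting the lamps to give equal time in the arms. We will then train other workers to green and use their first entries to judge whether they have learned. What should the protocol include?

Most people would equalise the times and test the trained workers against 50:50. But equal time does not guarantee equal first entries. In walking honey bees, time-matched UV loses the first choice by about two to one and recovers later. This is not established for bumble bees, so let your calibration videos decide.

Collect runs from about 70 to 100 naive workers at the matched setting, with colours balanced across sides. Score each worker's first entry and calculate the UV proportion with a confidence interval. Separately, plot the fraction of workers in each arm at every second, looking for an early lead that reverses.

For the learning test, include controls that see the lights exactly as the trained workers do, without paired reward, and use their choices as your baseline.

If first entries and the time course are both balanced, keep your settings. If either is skewed, count first entries at several intensity ratios, take the ratio nearest an even split, and confirm it in fresh workers before training begins.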